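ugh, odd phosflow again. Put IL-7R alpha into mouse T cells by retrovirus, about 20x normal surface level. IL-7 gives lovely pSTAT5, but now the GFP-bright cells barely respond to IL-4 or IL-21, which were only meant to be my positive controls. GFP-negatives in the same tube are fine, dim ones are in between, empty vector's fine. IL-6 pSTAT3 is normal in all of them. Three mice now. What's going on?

Your extra IL-7R alpha is probably soaking up the common gamma chain (CD132). IL-4 and IL-21 both need it, whereas IL-6 uses gp130. The GFP dose dependence and normal neighbours in the same tube fit competition inside each cell.

Start by staining surface CD132, IL-4R alpha and IL-21R across your GFP gates. Normal levels would fit sequestration, while low CD132 suggests it is being internalised with IL-7R. If you culture in IL-7, wash it out and rest the cells overnight, since chronic signalling could also induce SOCS1 or lower the other receptors. Recovery would point to a ligand-driven effect. Competition for JAK1 is less likely because IL-6 needs it too.

The best test is to co-express CD132 with a second marker and compare cells at matched GFP, where IL-4 pSTAT6 and IL-21 pSTAT3 should recover. Include cells given CD132 alone, so you can tell rescue from a general boost in responsiveness. If the responses don't recover, check JAK3 and SOCS1 in sorted cells.

For the actual experiment, aim nearer normal receptor levels with a weaker promoter, or use less virus and gate on dim cells. You can already reanalyse your three mice in narrow GFP bins to find a range where IL-4 and IL-21 responses hold up. Use IL-6 as the positive control meanwhile, and watch for bright cells dropping out during expansion, because IL-2 needs the gamma chain too.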